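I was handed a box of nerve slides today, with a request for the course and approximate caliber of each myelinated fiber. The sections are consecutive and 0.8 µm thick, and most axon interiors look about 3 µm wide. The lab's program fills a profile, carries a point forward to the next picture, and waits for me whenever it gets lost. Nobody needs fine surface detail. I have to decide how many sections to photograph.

My instinct is to take alternate sections, but my effort will go into rescuing the program. An interior only a few pixels wide is easily missed after a small bend or alignment error. Doubling the gap can nearly triple the failures per step, so halving the steps leaves me about a third more rescues. I can't reassure myself with tilt geometry, since real axons aren't straight pipes.

I'll convert inner areas with d = 2√(area/π), and if many fall below 4 µm, I'll plan on every section. I want grayscale pictures with about ten pixels across each axon, and I'll circle unfillable profiles by hand.

The evidence for that penalty is narrow, so before dropping anything I'll run one short stretch at full, half and one-third sampling. I'll use identical axons, with a fair share of the tiniest, and compare total stops. My budget will be axons × images × the stop rate at my chosen spacing. Afterward, I still need to look for unflagged jumps, sudden area changes and traces running between sheaths.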